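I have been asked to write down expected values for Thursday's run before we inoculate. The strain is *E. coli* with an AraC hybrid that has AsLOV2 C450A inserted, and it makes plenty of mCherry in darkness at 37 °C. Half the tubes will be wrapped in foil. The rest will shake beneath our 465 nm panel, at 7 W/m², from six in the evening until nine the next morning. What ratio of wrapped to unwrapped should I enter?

My first impulse is to enter 1, since without the cysteine there is no photoadduct. But that would only be a safe bet for a quick trip across the bench, and these tubes get 15 hours. Multiplying 7 W/m² by 54,000 s gives about 380 kJ/m². Around 350 kJ/m² delivered overnight can turn this kind of hybrid off, probably because photoreduced flavin favors a lit-like shape. I can't count on aeration to prevent that.

So I'll enter "about 10 or more, with the unwrapped tubes dim." I am borrowing that size from how strongly heat inactivates such hybrids, so I trust the direction more than the number.

What will I need to believe the answer? I need the liquid temperature under the panel, because a few extra degrees would also lower mCherry. I'll add wrapped tubes at 41 °C as an off reference, plus plain AraC and no-AraC strains in every condition. Then I'll calculate mCherry per OD and divide wrapped by unwrapped. Real switching should leave plain AraC high and bring the hybrid toward the no-AraC floor.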